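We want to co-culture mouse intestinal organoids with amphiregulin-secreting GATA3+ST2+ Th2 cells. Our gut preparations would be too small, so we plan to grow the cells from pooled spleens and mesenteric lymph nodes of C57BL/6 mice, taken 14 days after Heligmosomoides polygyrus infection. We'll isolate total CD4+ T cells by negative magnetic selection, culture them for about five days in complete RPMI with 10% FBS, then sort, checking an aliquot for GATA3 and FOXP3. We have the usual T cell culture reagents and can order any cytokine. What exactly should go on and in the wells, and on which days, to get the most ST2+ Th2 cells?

What was the usual Th2 recipe built for? It uses anti-CD3, anti-CD28, IL-2 and IL-4 to differentiate naive cells. Are these cells naive? Only some are. At day 14 of this infection, total CD4 cells also include committed Th2 effectors and expanded regulatory cells. The job is to expand the effectors already there.

Would strong receptor stimulation help? It would drive the naive majority too. Those cells usually express little ST2 after one five-day round, and they would compete for the medium. Recently activated effectors also risk dying on restimulation. So I could get more cells but a poorer ST2 harvest.

What favours the cells I want? IL-33 together with a STAT5 signal raises GATA3 and ST2 in primed Th2 cells without antigen. IL-2 and IL-7 supply that signal and support survival. IL-33 also promotes amphiregulin. That points me towards cytokines alone.

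Could regulatory cells take over? Some carry ST2 and GATA3, respond to IL-2 and IL-33, and make amphiregulin. The planned FOXP3 check will reveal them, but it cannot remove them. I would lean on IL-7 and keep IL-2 modest.

My choice is to leave the wells uncoated, with no anti-CD3 or anti-CD28. On day 0, seed about two million cells per millilitre in complete RPMI with 50 micromolar mercaptoethanol. Add IL-33 at 20 nanograms per millilitre, IL-7 at 10 and IL-2 at about 5. On days 2 and 4, replace half the medium with fresh cytokines, splitting only if crowded. Sort live CD4, CD44-high, ST2-positive cells on day 5.

I am fairly sure of better enrichment, but less sure of absolute yield, and the doses are starting values. In the first run, include one anti-CD3 and anti-CD28 well with the same cytokines, and compare counts of ST2-positive, FOXP3-negative cells.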